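Flood a cell with one component, and distinctions that normally matter can disappear. In the amoeba Dictyostelium, some proteins visit the centrosome, which organises the cell's microtubules, for only minutes. Overproduce a fluorescent version to see it better, and the visitor can look like a permanent resident, probably because of the extra copies.

In brain organoids, a light-driven enzyme can make the messenger cAMP either in cilia, the cells' tiny antennae, or in the cell body. Only the first is expected to change cell fate, yet with prolonged activation both do, possibly because sustained production overwhelms the separation. The machinery differs, but each time a generous supply seems to blur a boundary.

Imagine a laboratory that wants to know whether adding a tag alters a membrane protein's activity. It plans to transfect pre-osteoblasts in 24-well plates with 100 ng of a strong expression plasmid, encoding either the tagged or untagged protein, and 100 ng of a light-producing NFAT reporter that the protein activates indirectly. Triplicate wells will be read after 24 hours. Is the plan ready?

This laboratory also wants a fine distinction from a plentiful, sustained supply, which tends to make unlike things act alike. Its plasmid provides the extra copies seen in the amoeba, and its overnight wait resembles the organoids' long illumination. A version weakened by its tag could draw level and be declared unharmed.

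The analogies cannot say how soon. Limited evidence from these cells indicates that 24 hours can erase a roughly threefold difference, probably by saturating the response, and that indirect signalling is no reason to wait. The laboratory should harvest at about 9 hours, or try twofold plasmid steps from about 6 ng with total DNA fixed. It should judge the tag only where both versions are equally abundant and their signals are above background and still climbing.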